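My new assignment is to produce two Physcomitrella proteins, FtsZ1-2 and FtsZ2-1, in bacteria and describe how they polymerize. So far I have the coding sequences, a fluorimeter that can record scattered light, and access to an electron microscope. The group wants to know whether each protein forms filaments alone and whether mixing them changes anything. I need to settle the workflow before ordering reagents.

My biggest decision is pH. Ordinary FtsZ buffers sit around 6.5–7.5, where both proteins aggregate, so neither Arabidopsis protocols nor the stroma will guide me well. More KCl also precipitates them, and sodium inhibits them. I will stay alkaline throughout and titrate with KOH.

First, I will remove the longer predicted transit peptides, 86 residues from FtsZ1-2 and 42 from FtsZ2-1, attach cleavable N-terminal His₆-SUMO tags, and autoinduce at 22–25 °C.

Second, I will lyse and purify in 25–50 mM glycine pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol, adding 0.5 mM GDP for stability during tag cleavage.

Third, I must choose gel-filtration buffers. It is unclear which isoform prefers pH 9.5 with 150 mM KCl and which prefers pH 10.5 with 50 mM KCl. I will exchange aliquots into both, spin them and measure what stays soluble.

Fourth, I will assay in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol at 25 °C, following 350 nm scattering from 7.5 µM protein with and without 5 mM GTP. I expect assembly above roughly 2 µM, a lag for single isoforms and no disassembly within ten minutes, since hydrolysis is slow. Lowering pH or adding potassium to hurry things would cause precipitation.

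Fifth, I will sample after 5–10 minutes, keeping the glycerol, adsorb for 30 seconds, wash the grids three times with water and stain with 2% uranyl acetate. Straight FtsZ1-2 bundles and thinner, mostly curved FtsZ2-1 filaments should appear only with GTP.

Finally, I will compare 3.75 µM of each together against 7.5 µM of each alone, so that extra protein cannot masquerade as synergy.

The solubility evidence is thin and qualitative, so I will start small. These conditions may not be optimal, and my rates may not match those in chloroplasts.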